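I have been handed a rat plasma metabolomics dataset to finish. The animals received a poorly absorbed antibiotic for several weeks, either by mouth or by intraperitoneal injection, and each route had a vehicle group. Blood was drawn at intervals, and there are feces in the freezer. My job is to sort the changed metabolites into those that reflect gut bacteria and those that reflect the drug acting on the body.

My instinct is to call the injected arm systemic, but even renally cleared vancomycin can mimic oral dosing when injected repeatedly. First I'll contrast each arm with its vehicle and cluster the t-values. If injection groups with oral dosing and several secondary bile acids keep falling, I won't subtract it, since I could erase microbial effects.

Hippuric acid should drop by either route, so it settles little. Rising taurine-conjugated primary bile acids would indicate gut exposure more selectively, though flat ones exclude nothing. Delivery through bile is unproven, so I'll request fecal drug levels and sequencing.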